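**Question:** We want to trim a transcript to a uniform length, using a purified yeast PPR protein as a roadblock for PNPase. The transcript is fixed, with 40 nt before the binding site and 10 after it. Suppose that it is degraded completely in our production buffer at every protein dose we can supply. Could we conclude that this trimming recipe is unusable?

**Best answer:** Your band requires the protein both to bind and to hold its ground, and compound tests can hide real activity. Similarly, a viable mycobacterial deletion mutant may never be recovered, possibly because it must also survive the selection procedure.

A 3′ tail may indeed let PNPase push through an occupied site. Experience varies between labs, so anyone asking about binding should check full-length survival of an RNA ending 0–1 nt after the site.

You, however, are asking whether the protein stops PNPase on this particular transcript. Whether it never binds or gets pushed off, you have no product. So yes, take that result at face value and drop the recipe.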